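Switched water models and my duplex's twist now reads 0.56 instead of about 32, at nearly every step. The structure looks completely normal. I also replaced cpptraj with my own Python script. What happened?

Your script is almost certainly reporting radians: 0.56 radians is 32.1 degrees, just the twist you expected. NumPy's inverse trigonometric functions return radians, whereas cpptraj reports degrees. Apply np.degrees() once to the final angle, and check any roll, tilt or torsion calculations too.

To confirm, run both tools on the same few frames. Small differences can remain if your script defines twist differently, so use one method for both water models when comparing them.

If any steps still look odd after conversion, check whether they are fraying ends, or whether the strands were split across the periodic boundary, which cpptraj's autoimage fixes. For signed angles, use arctan2, since arccos loses the direction of rotation. There is no need to rerun the simulation.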